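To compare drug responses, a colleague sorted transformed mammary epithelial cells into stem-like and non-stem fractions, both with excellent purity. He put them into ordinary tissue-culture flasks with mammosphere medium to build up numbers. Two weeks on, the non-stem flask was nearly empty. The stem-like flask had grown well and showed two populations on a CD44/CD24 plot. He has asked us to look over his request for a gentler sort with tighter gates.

Another sort would probably end the same way unless he changes the medium. Under these conditions, even very pure stem-like cells generate epithelial CD44-low/CD24-high descendants, and sorted non-stem cells die. Mammosphere medium enriches floating cultures chiefly by eliminating non-stem cells, which does not mean that it fixes cell identity. With attached cells, it is better kept for testing differentiation.

He should collect fresh fractions at over 99.5% purity and use the same flask type with DMEM:F12 (1:1), adding 10% foetal calf serum, EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL. Both phenotypes can persist for about a month this way. Each culture should be passaged at its own pace, compared with parental cells by flow every week and on treatment day, and sampled for sphere formation over two rounds.

Not every lab sees this stability, and serum may not be the ingredient responsible. He should confirm viability, marker profiles and morphology at day 14 before starting the drug work.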